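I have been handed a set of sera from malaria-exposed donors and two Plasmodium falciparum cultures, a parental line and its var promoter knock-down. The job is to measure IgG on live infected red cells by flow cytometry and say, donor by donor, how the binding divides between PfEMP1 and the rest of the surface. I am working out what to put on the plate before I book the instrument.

Everything depends on which cells I treat as having no PfEMP1. The knock-down is tempting, but it seems to keep some on its surface, enough to explain around half of the IgG it binds. Using it untreated could cost PfEMP1 10–20 percentage points and double my figure for everything else.

I will ask whether we have a matched SBP1 knockout, which fails to deliver PfEMP1 to the surface. Otherwise, I need to shave the knock-down with trypsin. My worry is destroying the other antigens, but that depends on concentration. PfEMP1 usually goes at 10 µg/mL, whereas RIFINs are reported to withstand that and are cleaved at 1 mg/mL.

First I will try 0, 5 and 10 µg/mL with a few reactive sera. Both lines should level off together. A higher parental floor could mean incomplete digestion, resistant PfEMP1, or differing antigens. If my PfEMP1 is cleavable and the knock-down signal does not move, I need no correction.

For the main run, I will split stage-matched pigmented trophozoites of each line between PBS alone and 10 µg/mL TPCK-treated trypsin. After 15 minutes at 37 °C, I add inhibitor, wash, and stain everything together at 1:10, including malaria-naive sera.

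My readout is the infected cells' geometric mean minus that of uninfected cells. A donor qualifies by exceeding the naive mean plus three standard deviations on the mock parent. Subtracting each preparation's naive mean then gives P (mock parent), K (mock knock-down) and T (shaved knock-down or untreated knockout).

I will report (P − T)/P as PfEMP1 and T/P as all other targets pooled, with (P − K)/P as a cautious estimate and (K − T)/P as leftover PfEMP1.

That leftover is inferred, and validation is slim. I want a Western blot showing that RIFIN and STEVOR survive, with high-dose trypsin to demonstrate cleavage and an intracellular protein to show intact cells. I cannot use digestion for resistant variants, including some VAR2CSA types.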